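One hydroxyl group separates tyrosine from phenylalanine. I've been reading how removing it from a bacterial kinase's tail, to prevent phosphorylation, can mimic phosphorylation instead, probably because that hydroxyl also links neighbouring subunits. My note to myself is that a residue chosen for one role may have another.

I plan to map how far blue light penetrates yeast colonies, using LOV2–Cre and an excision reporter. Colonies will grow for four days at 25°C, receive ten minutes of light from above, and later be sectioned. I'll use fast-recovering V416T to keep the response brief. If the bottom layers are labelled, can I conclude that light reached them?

I'm counting on a substitution to leave everything else alone, although functions built on the same residues often change together. Recovery is my equivalent of phosphorylation, and keeping Cre caged may be my subunit contact, though nobody has established that mechanism. Four days of unprompted excision would make me overestimate penetration.

So, not from that result alone. Even mutations that speed recovery can raise dark activity, and V416T does in this fusion. Other labs' findings are mixed, so I'll section never-illuminated colonies of the same age, comparing the parent, V416T and T418S. I'll keep only a construct with low dark labelling and clear induction. If that is T418S, I'll expect shut-off at most about twice as fast as the parent's, whatever the isolated domain does.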